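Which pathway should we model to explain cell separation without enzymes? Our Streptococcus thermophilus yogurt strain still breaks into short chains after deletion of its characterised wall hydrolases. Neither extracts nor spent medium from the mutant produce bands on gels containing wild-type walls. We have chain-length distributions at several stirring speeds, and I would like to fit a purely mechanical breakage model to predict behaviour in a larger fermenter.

Blank lanes arise whenever wall material stays in the gel, even if an enzyme has cut it. Before dropping enzymatic separation from your model, rerun the samples on autoclaved, exponential-phase cells of a poorly cross-linked derivative of your yogurt strain, verified by muropeptide analysis. Unrelated strains may be worse substrates. Cast unstripped and acid-stripped cells separately, since polymer removal can help or abolish digestion. Include matching parental gels, because support for this approach comes from another species. A new band gives you a candidate to test for separation, while continued blanks cannot establish purely mechanical breakage.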